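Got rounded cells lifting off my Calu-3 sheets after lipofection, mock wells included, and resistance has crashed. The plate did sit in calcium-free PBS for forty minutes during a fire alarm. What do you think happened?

The forty minutes in calcium-free PBS almost certainly did it. E-cadherin needs calcium to hold neighbouring cells together, so without it the tight junctions open, resistance collapses, and cells round up and lift. Cooling and the medium changes for lipofection would have made things worse. Lipid toxicity is the runner-up, since mock wells presumably received reagent too, but confluent Calu-3 usually tolerate standard doses.

To tell them apart, look at any wells that sat in PBS but never saw lipid. If those are damaged too, you have your answer. Trypan blue on the floaters also helps, as freshly detached cells that exclude dye favour calcium loss, although they will die if left floating.

For now, change gently into warm complete medium in both chambers, skip further washes, and measure resistance daily at a consistent temperature. Sheets that are still continuous often recover substantially within 24 to 48 hours. Bare patches need to regrow and can take a week or more. I'd seed replacements today, since they need roughly 10 to 14 days, and discard the old ones if resistance isn't climbing by day three.

I wouldn't use this run for transfection or barrier data, even if it recovers. Open junctions expose the basolateral membrane, which can make delivery look much better than it would be in an intact sheet.

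For the repeat, keep washes to a minute or two in warm HBSS or PBS containing calcium and magnesium, and have the complexes ready before removing the medium. Include untreated, reagent-only and complete transfection wells, with resistance readings before dosing and at 4 and 24 hours. If reagent-only wells still crash, halve the lipid and limit exposure to about four hours. If untreated wells also drop, check for rough pipetting or electrode contact with the membrane. Washing only a few inserts at a time, with medium ready to go straight back on, will limit what the next interruption costs you.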